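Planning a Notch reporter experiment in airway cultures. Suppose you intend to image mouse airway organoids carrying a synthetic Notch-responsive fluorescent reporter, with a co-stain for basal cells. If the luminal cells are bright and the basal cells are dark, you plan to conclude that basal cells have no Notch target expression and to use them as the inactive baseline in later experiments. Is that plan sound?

A hasty result would turn a failure to detect the reporter into a claim that the pathway is off. In the young adult Drosophila midgut, the standard Su(H)GBE-lacZ reporter leaves stem cells blank even though they express Notch-dependent targets. E(spl)mβ-lacZ reveals that weak expression beside the much stronger enteroblast signal. Whether your construct misses anything in airway cells is a separate question, but your baseline depends on the answer, so check it first.

1. Record dark basal cells as reporter-negative. That description remains accurate however the checks turn out.
2. Choose an independent readout, such as in situ detection of an endogenous Notch target suited to airway tissue, or a second reporter. Repeating the original stain cannot reveal expression to which that construct does not respond.
3. Identify basal cells by their own marker. A more sensitive readout may label several cell types, so positivity may no longer establish identity.
4. Image a matching negative control at identical settings, using a control probe or reporter-free organoids as appropriate. Faint signals are easily confused with background.
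5. Include basal cells with no bright neighbour where possible, because light from adjacent cells can look like weak expression.
6. Compare the readout with and without Notch function, and verify that the loss of function worked. Target genes can have other inputs, so a signal that survives should not be read as Notch activity. Check cell markers too, since removing Notch may change the cells being compared.
7. Interpret the result qualitatively. Brightness should not be assumed to follow the strength of signalling or its state at fixation.

If basal cells have a signal that disappears without Notch, report Notch-dependent expression and choose another baseline. If they have none, state that no Notch-dependent expression was detected with the readouts tested, and use them as a baseline on those terms.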